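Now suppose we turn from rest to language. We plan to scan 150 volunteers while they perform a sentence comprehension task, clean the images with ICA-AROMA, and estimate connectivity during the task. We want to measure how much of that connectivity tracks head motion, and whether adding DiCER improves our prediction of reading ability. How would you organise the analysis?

You might process everything once and pick the higher accuracy. But ICA finds different components from different random starts. In short, single-band 3T resting scans of healthy people, rerunning non-aggressive ICA-AROMA changes cohort motion metrics and prediction accuracy. DiCER widens that spread, which can rival the gain from switching pipelines. For task data, treat stability as unknown until you measure it.

So hold preprocessing and exclusions constant, and begin with three runs from different starts. Confirm that the decompositions differ. You should expect them to, so if they match, look for a fixed seed. Carry each separately through regression, any DiCER, filtering and connectivity estimation. In each run, correlate every edge with mean framewise displacement across volunteers, calculate the mean and distance dependence of those correlations, and predict reading ability.

Now compare the spread with the smallest difference you care about. Unless it is far smaller, in which case you report those three runs, extend to about ten and give every outcome's mean, minimum and maximum.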